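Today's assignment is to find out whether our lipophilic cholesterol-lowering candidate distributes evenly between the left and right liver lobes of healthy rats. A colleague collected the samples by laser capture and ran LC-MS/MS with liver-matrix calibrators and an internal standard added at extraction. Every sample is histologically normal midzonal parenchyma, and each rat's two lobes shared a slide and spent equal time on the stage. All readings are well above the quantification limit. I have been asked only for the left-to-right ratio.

Simply dividing one microdissection reading by another can mislead when the regions are different tissue types, because each may lose a different share of drug unseen by spiked standards. That situation calls for homogenates from the same animals. Here, though, both samples are the same normal parenchyma, handled identically, so any proportional loss cancels.

I will go ahead and calculate left/right for each rat, then report the geometric mean with its confidence interval. The absolute concentrations might run low, but the ratio I was asked for needs no correction.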